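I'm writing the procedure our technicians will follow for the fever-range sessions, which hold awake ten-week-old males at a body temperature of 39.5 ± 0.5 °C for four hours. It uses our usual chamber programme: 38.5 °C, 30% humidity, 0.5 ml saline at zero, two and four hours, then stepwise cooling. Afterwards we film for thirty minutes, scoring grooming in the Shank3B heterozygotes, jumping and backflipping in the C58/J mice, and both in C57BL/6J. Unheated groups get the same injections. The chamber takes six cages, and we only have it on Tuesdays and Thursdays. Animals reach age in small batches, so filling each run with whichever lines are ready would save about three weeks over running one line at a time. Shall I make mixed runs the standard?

Mixing has a real advantage beyond the three weeks saved, because running one line at a time confounds line with date and chamber session. It also keeps ages close to ten weeks. Separate cages limit interactions between lines, matched injections control for handling, and scoring different behaviours does not require different runs.

The difficulty is that a mixed run gives every cage the same air temperature, whereas the treatment is defined by body temperature. A chamber programme produces 39.5 °C only for animals with heat production and loss like those it was set up on, presumably C57BL/6J here. At 38.5 °C, the gradient for shedding heat is only about one degree, so modest differences in metabolism matter. Shank3B heterozygotes, assuming the usual C57BL/6J background, give little reason to expect a large departure. C58/J is a separate strain, characteristically hyperactive, and its jumping and backflipping generate muscular heat. If that activity continues in the chamber, these mice could exceed 40 °C while their neighbours remain in range. They may instead become quiet, so overheating is a risk and not a prediction. It matters both for welfare and because heat exhaustion could reduce jumping and be read as improvement.

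Separate runs on the same programme would not solve this, but they would allow a different setting if one were needed. Nothing stated shows whether it is, and finding out should cost only a session or two.

Make mixed runs the standard for C57BL/6J and Shank3B now. Before including C58/J, follow a few alongside those lines for the full four hours using implanted temperature transponders, removing any animal that passes 40 °C. Admit C58/J to mixed runs if they hold 39.5 ± 0.5 °C, and otherwise give them their own adjusted programme. Confidence in this plan is high, although whether C58/J will pass is uncertain.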